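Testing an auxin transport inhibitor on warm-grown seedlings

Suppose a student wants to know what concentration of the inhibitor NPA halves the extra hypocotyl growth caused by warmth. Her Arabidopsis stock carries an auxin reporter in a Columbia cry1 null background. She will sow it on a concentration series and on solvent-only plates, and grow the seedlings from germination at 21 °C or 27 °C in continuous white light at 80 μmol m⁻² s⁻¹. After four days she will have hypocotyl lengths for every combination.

Run the series under the planned light, with every concentration and the solvent control represented at both temperatures. The difference between warm and cool solvent controls defines the response against which each dose is judged.

Lighting of this kind would be a poor choice for wild-type Columbia. When such seedlings are warmed from germination, bright continuous white light suppresses most of their extra elongation and leaves little for an inhibitor to remove. Much of that suppression depends on the blue-light receptor CRY1, however, and this stock lacks it. Young cry1 seedlings respond strongly to warmth in continuous white light at 40 to 100 μmol m⁻² s⁻¹. The student therefore has no need to dim the lamps, shorten the day or begin with a cool period.

The assay follows ordinary practice.

1. Prepare replicate plates for each concentration, with the same amount of solvent in all of them.

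2. Sow seed from one batch, stratify it, and assign plates at random to the two temperatures. Match the light at plate level in the two chambers.

3. After four days, photograph the seedlings with a scale and measure their hypocotyls. As in any inhibitor assay, check that the solvent controls show the expected effect.

4. At each concentration, subtract the mean cool length from the mean warm length. Divide this difference by the corresponding difference for solvent alone to obtain the fraction of the response remaining.

5. Plot that fraction against the logarithm of concentration, fit a dose-response curve, and read off the concentration at which it reaches one half. Repeat with independent sowings to estimate the uncertainty.

6. Report absolute lengths together with percent increases, so that any shortening of the cool seedlings is visible. Name the genetic background and growth conditions to which the estimate applies.

For this stock, the experiment should proceed at 80 μmol m⁻² s⁻¹ with warming from germination.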